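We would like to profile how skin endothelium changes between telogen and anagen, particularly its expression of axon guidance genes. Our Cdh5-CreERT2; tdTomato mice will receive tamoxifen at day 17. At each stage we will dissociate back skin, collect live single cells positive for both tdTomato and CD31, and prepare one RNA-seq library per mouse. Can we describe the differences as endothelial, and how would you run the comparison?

Yes, you can describe them as endothelial. This driver also labels the perineurial cells around nerve bundles in back skin, which matters when cells are collected by reporter alone or when a knockout's nerve phenotype is assigned to vessels. Your gate requires CD31, which perineurial cells lack, so they stay out of the libraries. You are also deleting no gene, and a second driver would add nothing to this comparison.

Set the gates with your usual staining controls and keep them consistent between stages. Confirm each animal's hair-cycle stage on a small piece of the skin you dissociate. Use the same digestion time throughout, and spread telogen and anagen samples across sorting days and library batches so that processing does not track with stage.

Treat each mouse as one biological replicate, test for differential expression across all genes, and correct for multiple testing. Then take the guidance genes that pass your threshold and report them as endothelial changes over the hair cycle.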